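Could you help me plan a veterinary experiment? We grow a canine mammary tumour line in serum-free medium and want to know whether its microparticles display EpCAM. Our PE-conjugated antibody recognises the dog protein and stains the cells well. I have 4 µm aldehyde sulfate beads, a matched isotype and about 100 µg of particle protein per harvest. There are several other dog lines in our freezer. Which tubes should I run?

Most people would run EpCAM against the isotype and accept any shift. However, antibodies can outstain their isotypes on particles with no target at all, so your decisive control is in that freezer.

1. Confirm that two or three other lines lack EpCAM, and prepare their microparticles exactly like the tumour particles.
2. Test the filtered, titrated antibody on particle-free beads blocked with glycine plus 5% bovine serum albumin. Blocking does not work equally well in every lab.
3. If those beads stay clean, couple equal amounts of each preparation, block, and stain identically. Include a known positive.
4. If background persists, try staining first, using 15 µg of particles in 100 µl for 15 minutes. Wash at 20,000 × g for one hour, resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Carry the negative particles and antibody alone through everything, since pellets may retain antibody aggregates.
5. Subtract negative particle fluorescence from tumour particle fluorescence. Call EpCAM detected only when the remainder consistently exceeds the variation among negative preparations.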